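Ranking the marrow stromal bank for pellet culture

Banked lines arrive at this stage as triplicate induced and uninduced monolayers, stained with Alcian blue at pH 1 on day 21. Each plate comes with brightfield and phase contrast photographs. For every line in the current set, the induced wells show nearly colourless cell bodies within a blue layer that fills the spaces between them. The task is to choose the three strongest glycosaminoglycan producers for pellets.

The pale cells surrounded by blue show that the dye is overwhelmingly in deposited matrix in every line. Total dye misleads when some lines carry their colour inside the cells, letting poor cartilage formers score as well as good ones. The photographs exclude that here, so use the standard extraction.

1. File the photographs with the plate record, because extraction removes the staining pattern.
2. Wash all wells equally, since leftover free dye raises the reading.
3. Add the same volume of 6 M guanidine hydrochloride to each well, seal and rock overnight, so that recovery is comparable.
4. Measure absorbance near 620 nm against a stained cell-free blank to remove background. Dilute any extract outside the linear range.
5. Subtract each line's uninduced mean from its induced mean to obtain the gain with induction. Select the top three, regarding values within replicate scatter as equal.
6. Examine the pellets at 28 days for safranin O staining, collagens II and I, and mineral, because monolayer output alone does not establish cartilage quality.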